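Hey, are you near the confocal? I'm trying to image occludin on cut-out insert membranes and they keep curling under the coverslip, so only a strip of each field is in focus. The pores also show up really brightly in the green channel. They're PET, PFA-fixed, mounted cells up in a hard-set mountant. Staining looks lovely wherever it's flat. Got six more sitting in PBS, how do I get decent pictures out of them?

Mount the next one in a non-setting mountant under a lightly weighted coverslip. The curl most likely comes from the membrane's stiff, distorted rim, made worse by hard-set mountant shrinking as it cures. Try this on one before committing the other five.

1. If they're still in their housings, finish all staining there. Cut each out with a fresh scalpel, staying inside the welded rim and keeping it wet.
2. Trim off any crimped edge and cut the disc into halves or quarters, since smaller pieces lie flatter. Cut an asymmetric notch so you can tell which side has the cells.
3. Lay each piece cells up on a small drop of glycerol-based antifade, add another drop, and lower a #1.5 coverslip. Use very little, because excess lets the membrane float.
4. Put a flat weight of about 10 to 20 g on top for 15 minutes, wick away the excess, and seal with nail varnish before removing it. If you only have hard-set, leave the weight on overnight in the dark.

The bright pores are probably PET autofluorescence and scattered laser light, or possibly trapped secondary antibody. Look at an unstained offcut with the same settings. If its pores glow, the membrane is responsible, so start the detection window 15 to 20 nm above the laser line and keep the pinhole at 1 Airy unit. If they're dark, spin down the secondary and wash for longer. For any of the six that haven't had secondary yet, use Alexa Fluor 647, as the background is usually much lower in far red.

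At the confocal, use a 40× or 63× oil objective and take stacks in 0.3 to 0.5 µm steps, then project only the slices above the membrane. That may also rescue your existing slides: take a deeper stack and project small regions separately, so the tilt doesn't bring the pores back into the picture.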